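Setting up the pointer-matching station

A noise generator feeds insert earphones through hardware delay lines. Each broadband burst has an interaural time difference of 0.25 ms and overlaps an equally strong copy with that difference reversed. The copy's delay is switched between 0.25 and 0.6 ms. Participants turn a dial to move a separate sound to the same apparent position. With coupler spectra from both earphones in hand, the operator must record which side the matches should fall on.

1. Compare ears across all frequencies f, because 500–750 Hz alone suggests the lag at both settings. With delay D and interaural difference T, gains are 2|cos(πf(D+T))| on the leading side and 2|cos(πf(D−T))| opposite.
2. Expect lag-side matches at 0.25 ms, where D equals T and level differences agree.
3. Expect lead-side matches at 0.6 ms, where they alternate. Despite neutral long-term phase, the overlap favors the lead, plausibly because hearing emphasizes timing while each band's envelope rises.
4. Pilot both settings, since exact positions need calibration.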